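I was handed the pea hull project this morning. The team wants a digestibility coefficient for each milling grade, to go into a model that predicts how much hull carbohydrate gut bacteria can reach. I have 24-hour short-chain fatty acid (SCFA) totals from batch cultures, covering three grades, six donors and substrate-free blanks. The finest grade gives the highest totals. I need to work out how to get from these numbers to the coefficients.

The natural first move is to subtract the blanks and scale the coefficients to the remaining SCFA. But my blanks lack particles as well as hull carbohydrate. Indigestible particles can raise SCFA a little, especially fine ones, even over 24 hours in 5% glucose. I could end up building a physical effect into a digestibility coefficient.

I need washed inert beads matching the three grades, at several loads between 0 and 500 mg. Crucially, those tubes and their bead-free partners must get the same food, or low production will mask any response. I will use 5% glucose and also a level that roughly matches the hull's yield, keeping the donors and incubation unchanged.

Then I will fit SCFA ~ bead size + bead mass + (1 | donor) and compare size gaps at similar surface area. That matching is untested and glass is unlike hull, so I will supply coefficients with and without the approximate adjustment. Other groups get inconsistent results, so I will adjust only if our own beads show an effect.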